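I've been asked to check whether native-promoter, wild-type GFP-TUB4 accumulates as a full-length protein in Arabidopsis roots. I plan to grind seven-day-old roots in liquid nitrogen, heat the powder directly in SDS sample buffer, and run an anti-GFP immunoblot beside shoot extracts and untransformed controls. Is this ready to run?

I'm following a tagged building block in two organs, and they need not assemble it equally well. Wherever a readout depends on assembly, a protein that is present but left free can be scored as missing. This fusion does behave unevenly, entering microtubules in shoots while remaining cytosolic in roots. To see root filaments I would need Thr166 changed to alanine, which promotes incorporation, probably by removing a phosphorylation site.

But my question concerns the protein's presence and size. Hot SDS dissolves microtubules, so assembled and free molecules enter the same extract and run in the same band. Even if every molecule of the root fusion is cytosolic, the answer will be unchanged.

The plan is ready. I'll use the wild-type fusion, run the blot as written, and look for a band near 77 kDa that the untransformed controls lack.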